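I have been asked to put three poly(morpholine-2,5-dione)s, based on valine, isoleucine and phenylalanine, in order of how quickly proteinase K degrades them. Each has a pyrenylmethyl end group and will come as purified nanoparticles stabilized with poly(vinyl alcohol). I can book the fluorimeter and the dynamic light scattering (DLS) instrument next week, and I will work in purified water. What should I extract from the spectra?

Ordinarily I would watch I_III/I_I fall as pyrene escapes into water, but these particles already start at a water-like 0.6. Degradation raises the ratio by roughly 0.06 to 0.08, and with proteinase K it crests and slides partway back. Perhaps the label moves somewhere less polar, or perhaps cleaved fragments have their own ratio. My procedure works either way.

I will dilute to about 6.5 µg/mL, excite at 339 nm and divide the 387 nm intensity by the 376 nm intensity. First I need triplicates with and without 2 mM NaOH, read alongside DLS before and after 24 hours at 37 °C. Only the phenylalanine polymer has a known base response, so I must check the others myself.

Next I will give fresh particles about 167 µg/mL proteinase K at 37 °C, reading often and continuing beyond the crest, roughly one to ten hours in. I cannot call that completion, because around a third of the count rate survives.

If treated controls rise and lose counts while blanks hold, I will rank the earliest crest fastest. If blanks drift equally or nothing moves, I will use DLS.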